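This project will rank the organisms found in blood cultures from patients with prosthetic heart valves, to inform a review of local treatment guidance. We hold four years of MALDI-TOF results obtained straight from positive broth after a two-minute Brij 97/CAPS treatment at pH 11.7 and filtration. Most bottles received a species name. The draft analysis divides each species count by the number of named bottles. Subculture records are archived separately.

The ranking will instead use colony identifications from all positive bottles, including those without a direct result. Dropping unnamed bottles assumes that every species is equally likely to be missed. Cutibacterium acnes, a recognised cause of prosthetic valve infection, may be missed almost entirely, and Neisseria meningitidis is also vulnerable. The proposed explanation is that the alkaline detergent breaks them open and their contents escape through the filter. A thick wall does not ensure protection.

First, we will link every bottle to its subculture, including anaerobic plates from untreated broth. Second, we will calculate each species' detection fraction as correct direct identifications divided by bottles growing that species. Third, we will rank organisms by subculture-confirmed patient episodes, assessing contamination separately. We will not scale up direct counts, because a detection fraction near zero makes that correction meaningless.

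The mechanism is unconfirmed, and experience varies between sites. We will check our own preparation using blood-containing bottles seeded with each important species, alongside an Escherichia coli control, after verifying that their colonies identify.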